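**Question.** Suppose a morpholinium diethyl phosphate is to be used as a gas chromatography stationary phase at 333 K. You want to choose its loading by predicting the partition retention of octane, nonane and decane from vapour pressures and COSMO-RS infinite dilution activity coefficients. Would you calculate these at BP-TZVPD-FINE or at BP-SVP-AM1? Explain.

**Model answer.** The options differ in the sophistication of one stage of a prediction. Greater sophistication helps reliably only if that stage limits accuracy, and otherwise may just change the bias. Here the limit is probably set by the interaction model that follows the quantum chemistry.

Empirically, FINE can overestimate alkane coefficients about tenfold in diethyl phosphates. Retention varies inversely with the coefficient, so we would predict far too little and load too much liquid.

I would use BP-SVP-AM1, with AM1 geometries and BP/SVP COSMO single points. It tends to be closest for hydrocarbons, though low, and BP-TZVP is lower still. FINE would be my choice for alcohols, ketones and ethers. Because laboratories report mixed results, I would check all three levels against a few measured alkane values, and keep the one with the smallest root mean square logarithmic error.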